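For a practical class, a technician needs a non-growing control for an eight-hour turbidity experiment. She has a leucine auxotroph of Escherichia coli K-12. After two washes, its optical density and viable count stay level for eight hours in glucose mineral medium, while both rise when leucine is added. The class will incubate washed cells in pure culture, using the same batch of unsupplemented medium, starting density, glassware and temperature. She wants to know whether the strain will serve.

**Question 1. When can a test with and without supplement wrongly suggest that an auxotroph will not multiply?**

It can mislead when the cells are going somewhere that supplies nutrient the test medium lacked. An animal, a serum supplement or a neighboring microbe may provide enough for slow growth without any genetic reversion. Two auxotrophs can both fail at zero and still need very different amounts to start dividing. Before animal work, one would therefore measure growth across a nutrient series and compare the onset with that of a strain the host tolerates.

**Question 2. Does the technician need such a series?**

She does not. The class will use a pure culture in the very medium she tested, for the same time and under the same conditions. There is no additional source of leucine, and any trace in that batch was already present during her check. Her unsupplemented culture directly represents the intended use, so the ordinary reading is correct. The strain will serve as a non-growing control.

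**Question 3. How should the class run and read the control?**

Grow a starter with leucine, then wash it twice in unsupplemented medium. Resuspend it at the tested density and divide it among replicate flasks. Leave the control flasks unsupplemented, and add leucine to a separate set to show that the cells can grow. Include sterile medium as a blank.

Incubate the flasks together and read optical density at 600 nm hourly, diluting samples that exceed the instrument's linear range. Plate dilutions on complete agar at the beginning and end. Calculate net doublings as log2(final count/initial count).

A value near zero, within counting error, together with growth in the supplemented flasks shows that the control worked. Students should report no net growth in this medium over eight hours.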